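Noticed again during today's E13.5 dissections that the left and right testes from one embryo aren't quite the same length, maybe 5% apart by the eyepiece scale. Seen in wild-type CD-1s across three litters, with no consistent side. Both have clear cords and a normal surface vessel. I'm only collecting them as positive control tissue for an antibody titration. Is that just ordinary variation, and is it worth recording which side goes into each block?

Yes, that is ordinary variation. The two gonads need not match exactly, and a 5% difference is also about what you can get from a slight tilt, stretching during dissection or reading the eyepiece scale. With clear cords, a normal coelomic vessel and no consistent side, they are good positive controls, and I wouldn't bother recording left and right.

A few other things will matter more for the titration:

- Record the stage, litter, fixative and fixation time, and process the tissue as you will your experimental samples.
- Embed several testes together and use neighboring sections across the dilutions, so each slide has comparable tissue.
- Leave the mesonephros attached for orientation, and add a littermate ovary as a negative control if your antigen is testis-specific.
- Include a section without primary antibody, since blood cells in that surface vessel can autofluoresce or give peroxidase background.

Go ahead and pool both sides.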